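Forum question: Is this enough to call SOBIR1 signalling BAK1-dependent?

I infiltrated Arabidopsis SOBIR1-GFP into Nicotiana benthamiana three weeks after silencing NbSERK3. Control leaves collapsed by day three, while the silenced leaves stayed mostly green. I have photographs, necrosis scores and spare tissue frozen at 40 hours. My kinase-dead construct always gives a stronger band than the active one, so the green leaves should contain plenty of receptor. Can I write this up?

**Best answer:** Not yet. Inactivating SOBIR1 raises its abundance, but silencing SERK3 lowers it, so your leaves might survive simply through receptor shortage. Check by immunoprecipitating from your frozen samples, using equal total protein.

Then co-express SOBIR1 in unsilenced plants with a neutral control, wild-type BAK1 or untagged dominant-negative BAK1 (D416N or C408Y). Adjust inocula until receptor levels match. Stain the immunoprecipitated receptor with Pro-Q Diamond followed by Sypro Ruby, and divide the phosphate signal by the protein signal. If the variants reduce both this ratio and necrosis relative to wild-type BAK1, your claim has support.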